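A detergent control is meant to show that fluorescent spots in cells come from intact vesicles. Dissolve the vesicles, and the spots should vanish. Yet briefly treated preparations can give almost as much signal as before. Whether surviving vesicles or protein aggregates are responsible is unknown.

Heat fixation of nematodes also spares more than expected. Near-boiling water removes most gut fluorescence, by an unknown route, while reporters anchored in membranes generally remain bright. In both, a treatment's reputation poorly predicts what stays detectable.

**Exercise**

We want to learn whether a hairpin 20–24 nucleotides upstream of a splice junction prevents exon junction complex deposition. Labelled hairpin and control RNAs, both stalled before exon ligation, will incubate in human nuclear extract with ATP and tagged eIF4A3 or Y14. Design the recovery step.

**Solution**

Wanted and unwanted signals differ here in how securely they are held, so harsh treatment may leave one standing. Deposited complexes resemble the anchored reporters, and eIF4A3 loosely attached to spliceosomes resembles the gut background. Keeping both through gentle washing could make a blocking hairpin seem harmless. The vesicles warn us to verify what the treatment removes.

When MAGOH–Y14 has locked eIF4A3 around RNA, the complex resists 1% Empigen BB without crosslinking. Even indirectly bound Y14 retrieves the RNA, while merely recruited eIF4A3 comes off. Divide each reaction between mild buffer and buffer with Empigen throughout binding and washing. Verify removal with a stalled RNA whose first exon is only 15 nucleotides long. Then compare recovery relative to input. A blocking hairpin should reduce recovery by both baits in Empigen, while the control RNA still comes down.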